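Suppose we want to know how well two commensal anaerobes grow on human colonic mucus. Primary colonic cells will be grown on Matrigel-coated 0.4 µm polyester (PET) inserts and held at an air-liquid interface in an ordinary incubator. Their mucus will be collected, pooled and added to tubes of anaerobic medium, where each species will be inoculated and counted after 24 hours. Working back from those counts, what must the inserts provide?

The mucus travels to the bacteria, while the cells stay behind in air. That settles what the support has to withstand.

Each final count depends on the inoculum, the tube medium and the mucus added. Only the mucus depends on the epithelium, so the membrane needs to sustain a healthy sheet up to collection. Until then, the culture is aerobic and free of bacteria, and under those conditions primary human colonic cells form a continuous monolayer on Matrigel-coated 0.4 µm PET.

The requirement would change if the cells themselves sat under anaerobic gas in static interface culture. There, healthy-looking sheets on this membrane develop damaged patches, and most cells die or detach after a day with even *Lactobacillus rhamnosus* GG. Such experiments call for 8 µm PET with an anchored, dried collagen I film under the Matrigel.

Here, neither anaerobic gas nor bacteria ever reach the epithelium, so that failure cannot enter the counts. Grow the cells on the usual inserts, harvest the mucus, and compare growth in tubes with and without it.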